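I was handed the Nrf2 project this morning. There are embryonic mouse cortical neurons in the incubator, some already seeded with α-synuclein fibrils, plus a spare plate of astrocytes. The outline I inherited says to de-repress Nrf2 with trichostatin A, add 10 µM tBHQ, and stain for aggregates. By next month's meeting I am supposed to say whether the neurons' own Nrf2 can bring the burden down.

I should choose the activator before spending the seeded neurons. Even after de-repression, tBHQ can induce targets yet leave α-synuclein untouched, possibly because it adds oxidative stress, and I would wrongly blame Nrf2.

I'll titrate tBHQ (1, 10, 50 µM) against CDDO-TFEA (5, 50, 250 nM) for 8 hours, match doses by astrocyte Srxn1, and compare Jun in astrocyte-free neurons. I want good activation with no Jun rise and no deaths at 24–48 hours. That probably means 250 nM CDDO-TFEA, which should roughly halve aggregate staining after trichostatin A.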